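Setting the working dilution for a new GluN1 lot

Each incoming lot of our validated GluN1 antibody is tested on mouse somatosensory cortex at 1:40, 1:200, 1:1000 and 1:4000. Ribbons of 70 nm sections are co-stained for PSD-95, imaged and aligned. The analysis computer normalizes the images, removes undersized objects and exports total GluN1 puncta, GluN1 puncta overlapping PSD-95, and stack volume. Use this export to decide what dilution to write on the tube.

The customary choice is the dilution with the highest overlapping fraction, but that fraction stays nearly constant even when most synapses are missed.

1. Divide overlapping puncta by volume, because this density exposes losses, often severalfold across this range.
2. Label the tube with the greatest dilution that preserves density, since only a large gain in fraction justifies missing synapses.
3. Record overlapping puncta divided by total puncta for comparing antibodies, because it depends little on dilution.
4. Restain to settle close calls, since the evidence behind this rule is limited.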